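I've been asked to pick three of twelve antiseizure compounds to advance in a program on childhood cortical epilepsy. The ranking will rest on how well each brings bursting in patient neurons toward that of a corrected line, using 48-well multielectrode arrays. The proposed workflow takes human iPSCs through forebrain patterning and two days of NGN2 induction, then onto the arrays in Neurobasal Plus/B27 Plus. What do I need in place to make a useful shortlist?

What catches my eye is that the cells would meet Plus just two days into NGN2 induction. At that age it pushes them posteriorly even after forebrain patterning, so HOXA1 goes up sharply and TBR1 mRNA goes down. The arrays would still register spikes. I could produce a tidy ranking for a cortical disease from neurons with the wrong regional profile.

My main edit is therefore to keep both Plus products away for seven days after replating. That prevents most of the change, probably because the cells have stopped responding to regional signals by then, and it leaves me active cultures to dose.

I still need the patterning, since without it NGN2 neurons make little FOXG1 or TBR1. Both lines will get six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2, followed by two days of doxycycline at 2 µg/mL.

On replating day, I'll spot 30,000 cells per PEI-coated well in standard Neurobasal with retinoid-free B27, adding 2 µg/mL doxycycline, 10 µM Y-27632 and 500 nM RO4929097. I'll seed spare wells for staining too. On day two I'll renew 70% of that medium, additives included. On day five I'll treat with 1 µg/mL mitomycin C for an hour, then replace everything with the retinoid-free medium containing 100 nM RO4929097. Plus starts on day seven.

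On day fourteen I'll stain the spares for FOXG1 and TBR1, looking for around four in five neurons positive for each. BRN2 and CUX1/2 won't serve, because unpatterned cells express those too. A batch with little FOXG1 or TBR1 sends me back to the patterning step. With a good batch, I'll wait for stable bursting, record baselines, test the twelve compounds against vehicle, and advance the three that most consistently bring patient wells toward the corrected line.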